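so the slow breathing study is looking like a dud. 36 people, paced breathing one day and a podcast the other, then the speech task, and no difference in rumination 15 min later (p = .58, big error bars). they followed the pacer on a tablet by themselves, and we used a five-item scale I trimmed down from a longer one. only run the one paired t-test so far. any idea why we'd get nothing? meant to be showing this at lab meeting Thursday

My best bet is that any effect is too small for this design to see. With 36 people you have 80% power for a paired effect of about 0.48, and yours is about 0.09, with an interval of roughly 0.33 either side. That leaves room for a modest benefit or none.

Before Thursday, check order first. A second speech may induce almost no rumination, which adds noise and leaves breathing little to reduce that day. Plot scores by visit and fit a mixed model with condition, visit and a random participant intercept. Also compare conditions at visit one alone, though that will only detect a large effect.

Next, see whether rumination rose at each visit. If you have them, use both resting and just-before-speech ratings, since scores can fall in between and hide a rise. If podcast-day scores sit near the floor even at visit one, the stressor was weak or 15 minutes missed the response. Heart rate or stress ratings can confirm stress, but can rise without rumination. Then calculate alpha for your five items, since a value below about 0.7 suggests noisy measurement.

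Finally, unsupervised participants may not have followed the pacer. Any respiration or beat-to-beat heart recording should show a clear rhythm at the paced rate. Without one, adherence is unknown.

Present it as inconclusive, showing the paired data and interval, with the extra analyses labelled exploratory. For the next run, I'd use coached breathing at six breaths a minute with a respiration belt, the full scale at several time points, and parallel groups with one speech each. Detecting a between-group effect of 0.3 takes about 175 per group. A crossover needs about 90 people for a paired effect of 0.3, but pilot it first to confirm the second speech still raises rumination.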